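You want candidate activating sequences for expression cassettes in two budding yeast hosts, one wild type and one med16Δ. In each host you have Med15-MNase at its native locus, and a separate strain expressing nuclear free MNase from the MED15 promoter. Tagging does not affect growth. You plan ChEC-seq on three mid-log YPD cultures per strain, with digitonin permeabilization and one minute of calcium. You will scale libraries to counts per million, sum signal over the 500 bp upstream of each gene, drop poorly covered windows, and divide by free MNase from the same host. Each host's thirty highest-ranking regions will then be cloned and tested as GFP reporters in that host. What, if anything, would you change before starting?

The output here is thirty candidates per host, each of which gets a functional test in that same host. Med15 is contacted by activators at upstream sequences, the tag leaves growth intact, and each background has its own free MNase control. My first inclination is to run it as designed.

If the mutant's reporters nevertheless came out mostly dark, the likeliest cause would be Mediator's architecture. Med16 helps connect the Med15-containing part of the tail to the core, so without it Med15 can be recruited where the rest of Mediator doesn't follow. Strong cleavage might then accompany weak activation. That would seriously undermine a claim about whole Mediator occupancy. For finding candidates, however, Med15 should still mark sequences occupied by activators, which can also work through SAGA and chromatin remodelers. I expect some reshuffling and some duds, but an empty list seems unlikely, and the reporters measure exactly the activity in doubt. Tagging a core subunit could simply weaken the upstream signal I need.

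Counts per million would hide a global loss of binding in the mutant, but rescaling multiplies every ratio within a host by the same factor. The ranking stays put, so a spike-in buys me nothing. Preferential cutting of open chromatin, including chromatin altered by the deletion, is what the matched free enzyme addresses. One minute of calcium could compress the strongest signals, but those sites should still rank well.

Tiny denominators could promote junk, although the coverage filter and three cultures limit that. A 500 bp window will miss some distant elements, which matters little when I want thirty useful sequences and have no need for a complete catalogue.

I would start without changing the design, and let GFP output decide which regions go into cassettes. I'm fairly confident that both hosts will yield useful activating sequences, with somewhat less confidence that cleavage rank will predict their strength in the deletion strain.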